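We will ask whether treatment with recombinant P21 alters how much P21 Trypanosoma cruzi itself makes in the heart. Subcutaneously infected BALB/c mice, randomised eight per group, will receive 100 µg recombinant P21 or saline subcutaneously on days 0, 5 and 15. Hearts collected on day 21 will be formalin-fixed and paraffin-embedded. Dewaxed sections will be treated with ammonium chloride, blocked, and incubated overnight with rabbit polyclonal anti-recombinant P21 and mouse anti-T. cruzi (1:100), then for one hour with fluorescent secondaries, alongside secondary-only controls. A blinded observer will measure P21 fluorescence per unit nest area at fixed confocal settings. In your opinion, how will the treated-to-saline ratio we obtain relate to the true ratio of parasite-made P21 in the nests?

The antibody cannot distinguish injected from parasite-made P21, so the first question is how much injected protein survives to day 21. Each dose is roughly 5 nmol, or about 250 nM if spread evenly through a 20 g mouse. A protein of about 20 kDa is readily filtered by the kidney and degraded, typically within hours of absorption. Even a generous 12-hour half-life allows twelve halvings after the last dose, leaving roughly 60 pM. By comparison, an illustrative thousand copies in a 15 fL amastigote amount to about 100 nM. Slow release or tissue binding could narrow that gap, but the protein would have to persist and concentrate several hundredfold inside infected myocytes to matter. Appreciable inflation is unlikely.

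Three injections could also immunise the mice, and their antibodies might mask epitopes from the rabbit antibody. There is time for an IgG response by day 21, and it would outlast the injected protein. However, intact nests lie in the myocyte cytoplasm, which circulating IgG barely reaches, and fixation immobilises that IgG before sectioning exposes the parasites. Masking should therefore be largely confined to ruptured nests and extracellular P21. Endogenous IgG picked up by the anti-mouse secondary should likewise be mainly interstitial, and will show in the secondary-only controls.

Finally, ammonium chloride quenches aldehydes without reversing cross-links, so some epitopes will remain hidden. With matched fixation, both groups should lose a similar fraction, which cancels in the ratio provided that signal remains clearly above background.

The measured ratio should therefore approximate the true ratio of parasite-made P21 per unit nest area, without substantial inflation by the injected protein. This applies to intact nests, with background subtracted and pixels unsaturated. Any residual background would pull the ratio modestly towards one.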